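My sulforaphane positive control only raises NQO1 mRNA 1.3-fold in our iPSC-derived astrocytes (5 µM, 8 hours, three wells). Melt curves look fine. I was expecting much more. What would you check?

My first suspect is timing, since NQO1 mRNA often needs 16 to 24 hours. I'd check these in order:

1. Run HMOX1 and GCLM on your existing cDNA. Strong induction means the sulforaphane worked and you should harvest later.
2. If those are flat too, try fresh sulforaphane at 2.5, 5 and 10 µM from single-use frozen DMSO aliquots. Leave out N-acetylcysteine and 2-mercaptoethanol, since thiols trap it.
3. Look for a high baseline, suggested by early vehicle Cq values. Feed the day before dosing and compare untreated with DMSO wells. Advanced DMEM/F12 can raise basal Nrf2 activity in primary astrocytes, and possibly yours, so if you use it, compare baseline and induction in Neurobasal/B-27.
4. Confirm that your reference gene stays steady with treatment.

Repeat at 8 and 24 hours. If NQO1 stays weak while the others respond, use GCLM as your main readout.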